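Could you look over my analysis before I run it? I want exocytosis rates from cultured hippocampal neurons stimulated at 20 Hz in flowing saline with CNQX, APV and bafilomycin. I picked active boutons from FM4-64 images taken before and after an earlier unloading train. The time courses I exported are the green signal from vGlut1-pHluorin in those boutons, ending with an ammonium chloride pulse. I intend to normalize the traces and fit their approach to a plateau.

Your analysis is suitable. FM4-64 causes trouble when its fading supplies the rate, because dye that stays on fused membrane can be retrieved, leaving fusions undercounted. Such recordings call for a cyclodextrin scavenger during stimulation and, since labs report mixed outcomes, a check against a faster-dissociating dye.

Your rates come from pHluorin, however. It brightens when fusion neutralizes the vesicle lumen, so no dye has to leave the membrane. FM4-64 only told you where to look, and you need no scavenger.

Go ahead by subtracting each bouton's resting signal and dividing by its ammonium chloride response. Bafilomycin prevents reacidification, so the rise counts vesicles fusing for the first time in that train. Fit F(t) = A × (1 − exp(−kt)), where A is the fraction of the total pool released and k is the rate constant. Inspect the residuals, and report slopes by window if one exponential fits poorly. Check that the signal holds after stimulation stops, as it should with effective bafilomycin. Then summarize by coverslip, remembering that sustained 20 Hz release mostly reflects reserve vesicle recruitment.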